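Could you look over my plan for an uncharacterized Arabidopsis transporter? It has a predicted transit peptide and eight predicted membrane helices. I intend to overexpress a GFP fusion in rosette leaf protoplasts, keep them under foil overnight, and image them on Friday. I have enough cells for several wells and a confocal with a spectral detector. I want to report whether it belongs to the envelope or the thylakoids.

Split one transfection into a light well and a dark well. Overexpressed SCY1-GFP, a multi-pass thylakoid protein, stays stromal in Arabidopsis protoplasts after a dark night and reaches thylakoids in light. Targeting routes differ in their energy needs, so your transporter may behave differently, but a dark well alone could mislead you.

Give each well 1 ml of W5 and 12 hours at the same temperature. Keep one wrapped and the other under growth chamber lights, timed to the donor plants' day. Run SSU-GFP as a stromal control under both conditions. Include TIC20-mCherry, because poor overlap with chlorophyll cannot separate stroma from envelope. Unmix GFP from chlorophyll before scoring.

If both wells show the same membrane, report it and keep your usual protocol. If both look stromal, check for cleaved GFP by immunoblot and fractionate before believing that a protein with eight predicted helices is soluble. If the fusion moves onto chlorophyll only in light while SSU-GFP does not, report thylakoid association from the illuminated cells, without claiming insertion.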